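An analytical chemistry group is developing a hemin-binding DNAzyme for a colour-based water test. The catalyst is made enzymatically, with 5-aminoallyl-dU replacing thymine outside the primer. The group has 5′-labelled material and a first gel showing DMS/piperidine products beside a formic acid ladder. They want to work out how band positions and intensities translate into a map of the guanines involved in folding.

Count each aminoallyl-dU (X) as a cleavage site in both reactions. Ordinary thymine leaves a gap, but X gives a band, making the ladder A+G+X and the DMS pattern G+X.

The assignment rule follows from how fragments form. Destroying residue n leaves a labelled piece of n−1 nucleotides, and shorter pieces run further. A guanine's rank from the bottom of a complete DMS lane is therefore the number of G residues up to and including it, plus the number of X residues before it. Omit the second term and, after passing k X bands, you place it k guanines too far toward the 3′ end. The ladder likewise drifts by k purines.

Intensities need a reference, so anneal matched samples in 50 mM potassium chloride and in 50 mM lithium chloride, which disfavours quadruplexes. Multiple cuts would favour short fragments, so use about 1% DMS for two minutes at room temperature, adjusting until most strands stay whole. Quench, precipitate, and heat in 1 M piperidine at 90 °C for 30 minutes. Run the products with the modified strand's formic acid ladder, untreated DNA and a piperidine-only sample.

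Because the smallest pieces may be lost, count from a distinctive cluster. Bands strong only in the ladder are A, while the sequence separates shared bands into G and X. Confirm that the resolved ladder accounts for every A, G and X.

Subtract background and divide by total lane signal. The potassium-to-lithium ratio then gives the reactivity remaining, so protection is 1 − (potassium intensity / lithium intensity). Apply this only to G, since X does not report guanine N7 accessibility.

Support for X cleavage is narrow, and its mechanism and strength are unsettled. A clean piperidine-only lane does not exclude it. Test uncertain assignments with a thymine version, comparing patterns because mobilities may differ.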